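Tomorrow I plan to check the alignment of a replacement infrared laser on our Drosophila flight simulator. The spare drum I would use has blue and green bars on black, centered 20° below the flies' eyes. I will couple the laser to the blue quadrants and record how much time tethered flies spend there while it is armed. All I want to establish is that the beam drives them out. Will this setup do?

Yes, the spare drum will do. Low color bars on black are a problem when you measure what flies remember after the heat is switched off. At that height they show almost no memory, and for such an experiment you would center the bars about 20° above the eye's equator and level the heads. Your measurement ends while the laser is still armed, and flies do avoid the heat with low bars.

Aim the beam according to your usual procedure and laser safety rules, and verify that it switches at the quadrant boundaries. Record a short unheated baseline for each fly so that you know its starting preference. Then arm the laser and look for prompt exits from the blue quadrants and a clear drop in time spent there, with flight continuing steadily. Punish green in a few other flies to make sure that avoidance follows the heat. If escape is poor, adjust the aim, focus or power.

Run tomorrow's check with the drum as it is.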